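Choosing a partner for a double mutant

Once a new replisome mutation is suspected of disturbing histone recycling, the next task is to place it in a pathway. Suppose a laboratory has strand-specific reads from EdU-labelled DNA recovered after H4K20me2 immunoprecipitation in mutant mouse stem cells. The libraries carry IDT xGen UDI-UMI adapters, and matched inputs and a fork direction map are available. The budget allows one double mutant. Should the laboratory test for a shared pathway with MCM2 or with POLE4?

The choice turns on the sign of one score. Old histones accumulate on the leading strand in MCM2-2A cells and lean towards the lagging strand without POLE4, so a reversed sign would send months of work towards the wrong partner.

Ordinary Y-adapter geometry suggests that read 1 matches the nascent strand. In SCAR-seq libraries built with xGen UDI-UMI adapters, however, it is reported to represent the complement. Count forward-mapping read 1 fragments as F and reverse-mapping ones as R, make sure the software has not already exchanged them, and calculate partition as (R − F)/(R + F).

A profile that is negative left of initiation zones and positive to their right shows leading-strand bias and makes MCM2 the better candidate. The mirror image points towards POLE4.

Before editing any cells, put an MCM2-2A H4K20me2 sample through the same adapters and software, and require a leading-strand result. This matters because the reported inversion has no direct adapter comparison behind it. Concordant replicates offer no protection, since they would all be reversed together.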